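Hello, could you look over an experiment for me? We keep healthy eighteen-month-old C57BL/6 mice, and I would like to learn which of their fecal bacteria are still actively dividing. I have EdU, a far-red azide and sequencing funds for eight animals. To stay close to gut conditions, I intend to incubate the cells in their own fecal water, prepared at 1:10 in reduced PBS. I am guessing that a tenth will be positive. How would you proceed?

I would add broth first, because your fecal water is likely to leave you with virtually nothing to sort. You might even blame the animals' age. The probable cause is that such dilute material cannot support replication, so more buffer is unlikely to help.

Make the medium half fecal water and half reduced BHI with hemin. Add washed cells at 1:10 and give them 20 µM EdU for three hours at 37°C without oxygen. Fix in 40% ethanol, click with 5 µM azide, wash, and stain with SYBR Green.

That mixture generally approaches pure broth, but the evidence is from a single laboratory. For your older animals, try 0, 25, 50, 75 and 100% broth, and keep the lowest level that roughly matches 100%. Replace your guess of a tenth with the measured positive fraction, after subtracting a clicked no-EdU control.

Then sort, and compare the positives with the whole incubated sample, also sequencing the input and sheath fluid. You will learn which taxa can replicate under these conditions, with a bias toward common, fast growers.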